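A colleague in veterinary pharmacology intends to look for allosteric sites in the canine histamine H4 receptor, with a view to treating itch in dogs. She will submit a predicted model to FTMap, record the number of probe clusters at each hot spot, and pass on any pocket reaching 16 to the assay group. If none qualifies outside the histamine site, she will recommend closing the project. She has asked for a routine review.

The rule for closing the project needs to change. The figure of 16 was established for soluble proteins, and H4 is a GPCR. In this family, a sizeable minority of real allosteric pockets fall below it, both between the helices and on the intracellular side. Some have only about ten clusters.

Known interior sites do usually rank among a structure's best three. That experience comes mostly from crystal structures solved with the modulator present, so she cannot count on the same success in a predicted dog receptor. I recommend the following as a way to choose experiments.

1. Trim the model to its seven-helix domain and submit it to both FTMap and FTSite.
2. List pockets containing FTMap hot spot 0, 1 or 2, together with pockets matching any of the top three FTSite sites. One program's support is enough.
3. Within every pocket, total the counts of hot spots with centers less than 5 Å apart. Rerank and add any pocket entering the top three. Totaling has helped recover some known sites but has yet to prove itself on new ones.
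4. Retain any other pocket that reaches 16.
5. Remove the histamine site and lipid sites, which may occupy first place.

She should also look for a structure of a close relative containing a potent allosteric modulator. If one exists, she can delete the modulator and map the receptor beside a druggable soluble protein. A soluble control below 16 calls for a review of her setup. If only the receptor pocket falls short, the cutoff is unsafe, although that does not reveal why. A pass would not vindicate the cutoff, because the same pocket can fail in another structure. If both programs leave the known pocket outside their top three, she should add another pocket-finding method.

I would approve the plan with these changes and send the resulting candidates to the assay group, low counts included.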